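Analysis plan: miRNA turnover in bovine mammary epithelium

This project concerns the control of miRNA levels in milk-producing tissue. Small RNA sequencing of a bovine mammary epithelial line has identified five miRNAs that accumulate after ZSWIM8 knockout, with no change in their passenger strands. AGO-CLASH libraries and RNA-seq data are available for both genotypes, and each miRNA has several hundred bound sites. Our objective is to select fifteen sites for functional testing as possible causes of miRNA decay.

Rationale. Chimeras will establish binding only, with no high count threshold. Their numbers reflect expression, occupancy and ligation efficiency, so sorting on them could bury triggers beneath ordinary targets. Decay usually depends on extensive 3′ pairing.

Eligibility. We will extend peaks about 10 nucleotides upstream and predict duplexes. Eligible sites must lie in a UTR or noncoding RNA and match the seed perfectly. They must have at most seven consecutive mismatches after the seed and at least six consecutive pairs within the miRNA's final 13 nucleotides. Both paired segments must have positive vertebrate phyloP scores.

Priority. We will run RNAhybrid with the miRNA's 3′ region alone and advance, for each miRNA, the three expressed sites with the most negative energies.

Validation. Two CRISPR interference guides must each raise the miRNA but not its passenger. Hits will undergo endogenous site deletion with and without ZSWIM8. We expect most candidates to fail.

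Limitations. Unconserved triggers will be missed. Because findings vary between laboratories, we will first check whether bovine counterparts of known triggers rank highly.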